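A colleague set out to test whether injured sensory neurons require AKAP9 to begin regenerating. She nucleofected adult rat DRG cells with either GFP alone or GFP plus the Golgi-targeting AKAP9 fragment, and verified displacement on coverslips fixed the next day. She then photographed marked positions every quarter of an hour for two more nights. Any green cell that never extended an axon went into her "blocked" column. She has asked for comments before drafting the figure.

The "blocked" column cannot be trusted, because prolonged fragment expression costs neurons their viability. Simply discarding dead cells may leave mostly weak expressers. Her next-day coverslips remain useful, as the fragment suits work at about 24 to 36 hours. She should repeat the movies with fluorescently marked AKAP9 CRISPR knockout, delivered before plating, which acts soon enough to block initiation through 64 hours. She should verify her own guides by staining at 48 hours, confirm survival comparable to a non-targeting control, and calculate initiation from viable cells that started axonless.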